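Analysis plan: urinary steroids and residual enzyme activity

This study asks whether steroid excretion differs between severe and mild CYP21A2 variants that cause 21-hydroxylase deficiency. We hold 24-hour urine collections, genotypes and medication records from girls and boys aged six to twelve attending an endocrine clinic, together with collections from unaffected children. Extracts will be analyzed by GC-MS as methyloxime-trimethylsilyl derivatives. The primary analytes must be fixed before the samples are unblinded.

Use the established clinical markers as the primary analytes: pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone. Quantify each against an authentic standard, with internal standards and quality control urine in every batch.

Report daily excretion adjusted for body surface area. Compare the variant groups on a logarithmic scale, accounting for age, sex and glucocorticoid dose, since treatment suppresses precursor output. Interpret ratios to cortisol metabolites cautiously in anyone taking hydrocortisone, which contributes to the denominator.

A different target would be needed for this deficiency in mice. Their adult adrenals lack CYP17A1, so progesterone builds up and is extensively hydroxylated before excretion. The informative compound in both sexes is then tetrahydroprogesterone with three extra hydroxyl groups, which a panel built on human metabolism can overlook.

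Our participants are children, whose adrenals express CYP17A1. They accumulate 17-hydroxyprogesterone and 21-deoxycortisol, and the three chosen analytes are the known urinary products of those precursors. The routine targeted assay therefore answers the study question, and no search for additional markers is planned.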